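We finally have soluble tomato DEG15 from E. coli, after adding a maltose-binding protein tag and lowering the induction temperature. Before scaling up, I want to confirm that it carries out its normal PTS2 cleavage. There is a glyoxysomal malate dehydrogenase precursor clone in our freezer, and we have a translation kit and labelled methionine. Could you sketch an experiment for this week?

Most people would look for conversion of that precursor to its mature size, but a preparation with no specific activity can pass that test. The junction also yields to unrelated proteases and to DEG15 behaving as a general protease.

Get clones for thiolase and glyoxysomal citrate synthase precursors, and let those decide. Clear the labelled translations for 20 minutes at 50,000 × g. Using fresh enzyme that looks intact on a gel, mix 10 µL with 10 µL of substrate. Test 2 mM calcium plus calmodulin against 2.5 mM EDTA/EGTA, at 30°C for three hours and overnight. Include mature markers, buffer alone and inactive enzyme.

Scale up only if both substrates give sharp mature-sized bands that neither negative control shows. Cleavage of malate dehydrogenase alone counts as failure.

Be ready for that outcome, since soluble protein may be incompletely folded and calcium with calmodulin may not rescue it. Your fallback is complementation of a deg15 knockout plant. The reaction conditions remain unproven, so check them with plant-derived dimer if you can.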